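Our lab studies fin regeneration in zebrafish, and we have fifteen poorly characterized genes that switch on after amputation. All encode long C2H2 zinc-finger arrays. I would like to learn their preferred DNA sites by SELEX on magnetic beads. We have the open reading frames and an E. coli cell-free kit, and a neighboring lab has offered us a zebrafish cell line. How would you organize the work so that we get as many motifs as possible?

I would order a high-yield wheat germ transcription-translation kit. Protein source is probably your biggest lever. With human arrays, wheat germ delivers motifs around half the time, several times as often as either bacterial translation or lysate from the proteins' own species. That may not transfer exactly to fish, so test a few identical inserts, including a known binder, across sources in a single batch.

Put each reading frame behind eGFP in an SP6 vector, and add array-only constructs for the biggest. For each selection cycle, capture 5 µL of reaction on 1 µL of BSA-blocked anti-GFP protein G bead slurry for an hour. Rinse away extract and template, incubate with library for an hour in a gentle pH 7 buffer with zinc and about 140 mM KCl, and wash well. After amplifying, do one more cycle with fresh primers and nucleotides and digest with mung bean nuclease.

Choose winners by reproducible enrichment, because glow and band quality only expose expression failures. Borrow the fish cells for whatever remains unsolved.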